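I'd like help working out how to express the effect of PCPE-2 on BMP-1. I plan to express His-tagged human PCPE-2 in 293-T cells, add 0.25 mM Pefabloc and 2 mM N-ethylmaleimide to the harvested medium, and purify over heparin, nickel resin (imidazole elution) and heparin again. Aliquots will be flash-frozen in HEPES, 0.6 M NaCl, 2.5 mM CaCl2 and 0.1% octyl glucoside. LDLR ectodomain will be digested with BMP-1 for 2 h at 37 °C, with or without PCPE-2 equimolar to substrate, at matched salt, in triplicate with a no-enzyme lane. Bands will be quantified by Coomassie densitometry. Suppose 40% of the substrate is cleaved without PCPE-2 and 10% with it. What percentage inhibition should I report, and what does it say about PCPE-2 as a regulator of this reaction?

Let's start with what Coomassie sees, which is protein mass at each position. Could added PCPE-2 masquerade as uncleaved substrate? At roughly 50–60 kDa, it runs well below LDLR ectodomain and its large cleavage product, so we can quantify those two bands. If PCPE-2 were inert, we would expect about 40% cleavage in both conditions, since salt is matched.

Next we ask whether the preparation could inhibit for some other reason. A contaminant would have to remove nearly four-fifths of the activity. Pefabloc and N-ethylmaleimide target serine proteases and free thiols, whereas BMP-1 is a zinc protease, and three columns should leave only traces of either. Imidazole and leached nickel could interfere, but the second heparin step washes them out, and the mild detergent is diluted from an already submicellar level. Nor are these gentle steps likely to create an inhibitory protein, since handling damage usually costs activity.

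Now we do the arithmetic: 1 − 10/40 gives 75%. If we allow for substrate depletion with first-order kinetics, we compare −ln(0.9), or 0.105, with −ln(0.6), or 0.511. That gives about 79%, so the conclusion barely moves.

We should report 75% inhibition of LDLR cleavage after 2 h at 37 °C, with PCPE-2 equimolar to substrate, and give the concentrations and both cleavage values. PCPE-2 acts as an inhibitor of this reaction in vitro, despite its enhancer name. This single condition doesn't tell us its potency or whether it acts by binding enzyme or substrate.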